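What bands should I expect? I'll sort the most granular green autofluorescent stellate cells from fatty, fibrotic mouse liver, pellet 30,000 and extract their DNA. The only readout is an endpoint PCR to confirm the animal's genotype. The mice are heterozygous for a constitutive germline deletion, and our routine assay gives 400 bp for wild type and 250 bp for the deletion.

Selecting the extreme of an indirect signal can enrich for damaged material, and your gate probably will. These hypertrophied cells mostly emerge opaque and without discrete droplets when side scatter is highest, possibly through sorting injury. For droplet work, you would cap linear side scatter and take the medium band, getting about half intact.

That matters only if the answer depends on the cells' condition. Yours depends on inherited alleles, which are the same in an opaque cell as in an intact one. Keep your gate, extract the pellet and run the assay with its usual controls. Expect both the 400 and 250 bp bands.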